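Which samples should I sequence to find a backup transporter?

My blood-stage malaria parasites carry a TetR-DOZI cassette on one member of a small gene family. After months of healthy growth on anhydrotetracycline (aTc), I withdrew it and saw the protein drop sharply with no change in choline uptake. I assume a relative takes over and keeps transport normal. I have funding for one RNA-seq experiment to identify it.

Most people would sequence the line with and without aTc and look for induced genes. However, you have not shown that transport is normal in either condition. The line may have been short of functional protein for months while rich medium sustained its growth. Any lasting defect, and any response to it, would then appear in both samples and cancel.

First measure initial choline uptake per cell in four stage-matched cultures: your line and its unmodified parent, each with and without aTc. Find B by dividing your line's +aTc rate by the parent's. Then find W by dividing your line's −aTc rate by its +aTc rate. Unless aTc affects the parent, B × W tells you how much normal uptake survives. Estimate confidence intervals for all three.

If B is low, there is no full compensation to explain. Check abundance against the parent using an antibody to the native protein, and test a tag-only control. If B and W are both near one, a backup is possible, but residual protein could suffice or the gene could be uninvolved.

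If you go on to sequence, include all four cultures. Prolonged knockdown can raise a paralogue's transcript without restoring transport.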